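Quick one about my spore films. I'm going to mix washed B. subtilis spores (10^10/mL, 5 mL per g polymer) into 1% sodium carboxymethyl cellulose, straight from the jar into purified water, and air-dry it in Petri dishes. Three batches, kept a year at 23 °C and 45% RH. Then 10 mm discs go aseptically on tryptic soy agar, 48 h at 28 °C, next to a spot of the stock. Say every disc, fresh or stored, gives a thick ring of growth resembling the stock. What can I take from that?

On agar the film swells, and viable spores germinate and grow outward. You're loading 5 × 10^10 per gram of polymer, so a disc of a few milligrams carries roughly 10^8. Unsterilized powder and room air might add a few organisms per disc, which can't multiply in a dry film at 45% RH. Those would give sporadic, varied colonies, hardly a thick ring matching the stock around every disc from three batches. Dry B. subtilis spores are also well suited to surviving a year.

You can take it that viable spores survive casting and a year's storage under those conditions, and grow out readily. For percentage survival, dissolve discs and count colonies.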